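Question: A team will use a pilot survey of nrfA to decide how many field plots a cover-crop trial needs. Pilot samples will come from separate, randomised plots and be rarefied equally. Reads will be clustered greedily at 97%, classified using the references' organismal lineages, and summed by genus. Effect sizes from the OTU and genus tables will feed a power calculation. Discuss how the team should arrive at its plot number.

Model answer: Pseudoreplication is not a concern, because the samples come from separate, randomised plots. However, the effect sizes depend on categories that may not follow the gene's own relationships. Where gene and organism histories conflict, a taxon pools unrelated variants, and many sequences go unnamed, probably because their nearest references disagree about the name.

In nrfA, clades with opposite responses to cover crops could cancel within a genus or within unclassified Bacteria. Greedy clustering can also merge distinct sequences and weaken treatment contrasts. The team thus risks underestimating the effect, and paying for needless plots or dropping the trial.

The pilot should be processed differently before any number is fixed. Each reference copy should be assigned to a gene clade, and every rank prefixed with it, from `CladeX_Bacteria` down to `CladeX_Genus`. Counts should be summarised by clade and deepest supported taxon. OTUs should be formed with OptiClust at 97%, and community effects estimated from the full table over about ten rarefactions. Since the gain cannot be predicted, the plot number must be calculated from these revised tables.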